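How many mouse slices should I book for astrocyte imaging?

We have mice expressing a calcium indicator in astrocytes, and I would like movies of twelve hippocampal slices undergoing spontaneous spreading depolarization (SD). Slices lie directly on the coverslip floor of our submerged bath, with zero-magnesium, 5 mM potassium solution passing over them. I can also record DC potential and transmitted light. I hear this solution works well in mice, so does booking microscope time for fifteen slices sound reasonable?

How often SD arises in this solution depends largely on the species and the chamber. Submerged mouse slices produce it roughly 80% of the time when both faces receive flow, but nearer 20% when only the upper face does. Submerged rat slices hardly produce it, even when young, and mainly have seizure-like events (SLEs).

You have the right animal, but your slices rest on glass. Fifteen would yield about three useful movies, and twelve movies would take about 12/0.2 = 60 slices.

Start by fitting a chamber that holds the tissue on a mesh with flow on either side. That brings the estimate down to 12/0.8 = 15, plus spares. The benefit probably comes from oxygen supply, though this is not established.

Next, match the conditions those estimates assume, which are 350 μm horizontal slices, 32°C and 5–7 mL/min. Aim the objective and electrode at CA3, the usual origin, because only about half of the waves get to CA1. Acquire for sixty minutes, since a wait of over half an hour is ordinary.

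Then verify each event, as initial bursting will not tell you which kind it is. In SD, the potential drops about 3 mV and a 13–18% brightening advances at 3–4 mm/min. In an SLE, bursts above 1 Hz continue for some 40 seconds, the potential drops about 0.7 mV, and the subfields brighten by 2–4% nearly together. Let your own recordings set the thresholds. Tally both kinds per slice, because SD goes with fewer SLEs.

Finally, try the new chamber before booking everything. These yields are not widely replicated, and your strain may differ. If no SD appears, use wild-type mouse slices with two-sided flow as a positive control. Zero in n slices still allows a true rate up to about 3/n at 95% confidence, or more when slices cluster by mouse.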